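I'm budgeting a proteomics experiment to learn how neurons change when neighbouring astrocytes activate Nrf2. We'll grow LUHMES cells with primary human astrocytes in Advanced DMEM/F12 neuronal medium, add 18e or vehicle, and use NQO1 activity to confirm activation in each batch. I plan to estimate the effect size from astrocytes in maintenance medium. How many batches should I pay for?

Secure induction in the real co-culture before counting batches. Your neuronal medium raises astrocytes' starting NQO1, and 18e adds almost nothing in such co-cultures, so a maintenance-medium estimate would mislead you.

Expose astrocytes alone to 10 nM CDDO-Me or 0.1% DMSO for 30 hours in maintenance medium, your medium and Neurobasal/B-27. Examine baseline activities alongside fold changes. If yours loses induction, try Neurobasal/B-27 before buying extra replicates. Then test whether co-cultures differentiate and respond to 18e in the selected medium, and budget from a pilot that passes.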